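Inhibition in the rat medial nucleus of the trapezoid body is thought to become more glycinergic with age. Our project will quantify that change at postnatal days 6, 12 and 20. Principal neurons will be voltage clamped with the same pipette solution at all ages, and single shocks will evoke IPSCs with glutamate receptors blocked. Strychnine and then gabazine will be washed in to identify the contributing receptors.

Age groups will be compared by conductance share. Identical pipette solutions do not guarantee identical driving forces: reversals may fall up to about 30 mV negative to the Nernst value for chloride, with GABA-A and glycine differing by 10–15 mV. At one holding potential, this can distort their ratio severalfold, and a shifting reversal could resemble a transmitter switch.

Every neuron will therefore contribute a full voltage series, from −105 to +15 mV, in each drug condition. Inclusion will require complete block by the combined antagonists.

We will plot baseline-subtracted current, averaged 4–20 ms after the shock, against voltage corrected for junction potential and residual series resistance error. A spline through the strychnine data will define GABA-A. Subtracting it from the control spline will define glycine. We will differentiate both at −60 mV and divide the GABA-A slope by the sum of the slopes.

Support for unequal reversals is limited and mixed, so we will examine paired zero crossings at each age. Wherever they coincide, current ratios will also be acceptable.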